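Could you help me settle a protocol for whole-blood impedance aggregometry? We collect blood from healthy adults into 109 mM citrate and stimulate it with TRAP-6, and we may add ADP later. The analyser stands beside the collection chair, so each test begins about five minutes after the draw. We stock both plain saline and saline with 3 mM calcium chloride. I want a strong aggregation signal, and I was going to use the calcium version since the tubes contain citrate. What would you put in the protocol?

At five minutes, I would use plain saline for TRAP. Replacing the calcium that citrate binds helps once blood has rested. In very fresh blood, however, the response with calcium is roughly 30% below its rested level, while the saline response is already full. That appears to be enough to put plain saline ahead.

1. Confirm the real interval from draw to test, and record it for every sample. The choice of diluent follows from it.
2. For TRAP at about five minutes, use 154 mM NaCl (9.0 g/L) without calcium.
3. If you can move testing to 30–120 minutes, which is preferable for routine work, use 154 mM NaCl with 3 mM CaCl₂. Responses in plain saline slowly fade over the following hours.
4. Mix 300 µL of warm diluent with 300 µL of blood and incubate for three minutes at 37 °C.
5. Add 20 µL of 1 mM TRAP-6, giving 32 µM, and record the area under the curve for six minutes.
6. When you add ADP, let that blood rest for 30 minutes. Early ADP responses are low in both diluents.
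7. Check the choice by splitting blood from several donors and running both diluents side by side at five and 30 minutes. At each time, calculate the mean within-donor difference and its confidence interval.

Do that check before committing, because the evidence is limited, the mechanism is unknown, and the point between five and 30 minutes at which calcium takes the lead has not been established. The advice may not hold with antiplatelet drugs, platelet disorders or low counts.

If you are free to change tubes, hirudin with saline generally gives the highest responses, although you will need an EDTA tube for platelet counts because platelets clump in hirudin. Validate any cutoff for your exact tube, diluent, agonist and interval.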